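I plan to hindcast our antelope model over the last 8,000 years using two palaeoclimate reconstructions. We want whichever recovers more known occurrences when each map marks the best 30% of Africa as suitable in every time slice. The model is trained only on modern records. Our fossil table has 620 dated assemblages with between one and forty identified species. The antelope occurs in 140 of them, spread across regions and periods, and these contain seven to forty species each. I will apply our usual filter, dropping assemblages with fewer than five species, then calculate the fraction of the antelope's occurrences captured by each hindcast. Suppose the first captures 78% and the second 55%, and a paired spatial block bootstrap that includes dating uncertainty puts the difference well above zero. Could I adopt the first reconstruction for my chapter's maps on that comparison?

Your score depends only on where and when the 140 antelope occurrences fall on each map. Dropping species-poor assemblages could distort it if that removed occurrences from particular environments, such as deserts with sparse faunas. But every assemblage containing the antelope has at least seven species, and your cutoff is five. All 140 survive, and the discarded assemblages never enter the calculation, so the filter cannot change either percentage.

A reconstruction could also capture more fossils simply by declaring more land suitable. Fixing the area at 30% in every time slice removes that advantage. Training only on modern records means that neither hindcast has been fitted to the fossils used to judge it. The comparison is therefore about 109 successes against 77, on the same independent records and with the same allowance of land.

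Could the extra 32 come from one heavily excavated region, or from dates that happen to fall in favourable slices? The occurrences are spread across regions and periods, and your paired spatial block bootstrap allows for neighbouring sites sharing their successes and failures. A lead resting on one cluster would tend to vanish in resamples that omitted it, while a lead resting on fortunate dates would weaken as those dates varied. Yours stays well above zero with both sources of uncertainty included.

Fossils still come from places where bones survive and people dig, so 78% need not be the fraction of the entire former range that the model recovers. Nor does the result establish that the first reconstruction has the more accurate climate in every respect. Neither point undermines your stated criterion, which is to recover more known occurrences of this antelope with this model.

On those results, I would adopt the first reconstruction and keep the analysis as planned. The exact size of its advantage is uncertain, as your interval will show, but I would be confident in the ranking. The two capture rates and that interval are sufficient grounds for the choice in your chapter.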